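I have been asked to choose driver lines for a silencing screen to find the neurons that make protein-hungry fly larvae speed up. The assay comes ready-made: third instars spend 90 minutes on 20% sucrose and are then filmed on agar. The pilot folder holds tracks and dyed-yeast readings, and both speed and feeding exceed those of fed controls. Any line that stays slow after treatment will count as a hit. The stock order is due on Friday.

I should run a water rescue before ordering anything. This sucrose is 200 g/L divided by 342 g/mol, or 0.58 M, enough to pull water out of larvae. Ninety minutes on it roughly doubles drinking, and 15 minutes on plain water brings crawling back to about normal with no protein supplied. As designed, my screen could find thirst neurons that I would then mislabel. The yeast readings offer no protection, because appetite and speed can have separate causes.

I will split treated larvae of our background genotype, move half to water for 15 minutes, and leave half on sucrose. Then I will track both alongside fed larvae, keeping every rinse brief and identical so that washing does not rehydrate them. Yeast feeding gets its own rescue test in parallel batches.

If water removes the extra speed, this assay points to water balance, and I will propose screening on yeast intake. Before switching, I will confirm that complete food containing 20% sucrose leaves yeast intake normal. Any speed that survives watering may be nutritional, but I would need to test that too.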